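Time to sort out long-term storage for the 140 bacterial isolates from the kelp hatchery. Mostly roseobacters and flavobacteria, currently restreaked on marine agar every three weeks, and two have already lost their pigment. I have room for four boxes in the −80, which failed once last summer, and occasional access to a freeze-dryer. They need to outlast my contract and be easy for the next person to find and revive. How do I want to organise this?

Freeze glycerol stocks now, with a duplicate set in another building, because restreaking invites further change.

1. Grow each pure isolate in marine broth, add sterile glycerol to 20% and fill three cryovials. Use the oldest viable material for the two faded isolates.
2. Keep master and working sets in two 81-place boxes each, filling your four. Send the third set to an independent, alarmed −80.
3. Confirm revival and 16S identity before retiring the plates. Revive by scraping onto marine agar without thawing.
4. Freeze-dry in 10% skim milk or trehalose as access allows, priority strains first. Test revival and store sealed at 4°C. Deposit irreplaceable strains in a culture collection.
5. Give each isolate a permanent number, linked to a shared spreadsheet of source, identity, vial positions, growth conditions and colony photograph, and name a permanent staff member as custodian.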